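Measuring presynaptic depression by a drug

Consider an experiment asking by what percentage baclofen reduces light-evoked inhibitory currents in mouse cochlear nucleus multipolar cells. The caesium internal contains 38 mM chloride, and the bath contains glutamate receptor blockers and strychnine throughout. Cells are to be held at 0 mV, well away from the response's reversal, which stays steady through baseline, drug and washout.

A single holding potential can mislead when GABA-A and glycine amplitudes are compared, because the two currents can reverse at different voltages in one cell. Laboratories disagree on this, so such comparisons call for checking both reversals.

Here strychnine leaves only the GABA-A component. Its driving force is large and constant, and it cancels when one amplitude is divided by another. Stay at 0 mV, average the responses in each period, and report the reduction as 100 × (1 − drug amplitude/baseline amplitude).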